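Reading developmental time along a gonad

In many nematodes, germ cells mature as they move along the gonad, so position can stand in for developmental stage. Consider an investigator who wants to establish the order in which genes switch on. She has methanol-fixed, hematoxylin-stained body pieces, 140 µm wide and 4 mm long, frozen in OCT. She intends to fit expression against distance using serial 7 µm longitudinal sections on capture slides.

Re-embed each piece on a bed of OCT already sectioned flat on the chuck. Worms can freeze at a slant that squaring the block leaves uncorrected. Each section then passes through different depths along its length, and a change of tissue can masquerade as a developmental switch.

With diameter d, length L, slant θ and thickness t, about (d − L tan θ)/t sections span the piece. Here, one degree reduces twenty to ten.

After facing the bed, fix the head angle and mark the chuck's orientation. Strip old OCT from the cold piece, lay it in contact from end to end, and freeze it promptly under chilled OCT, keeping the bed solid. Retract the head, remount at the mark, equilibrate, and collect from the first tissue. Fit gradients only after confirming that both ends appeared within a few sections.

Because evidence on RNA preservation is limited, first compare RNA integrity in spare pieces prepared each way.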